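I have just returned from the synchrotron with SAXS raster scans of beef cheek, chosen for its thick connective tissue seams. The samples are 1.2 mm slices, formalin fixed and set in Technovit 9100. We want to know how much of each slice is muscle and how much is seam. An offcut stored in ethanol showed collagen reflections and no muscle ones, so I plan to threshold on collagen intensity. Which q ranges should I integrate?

Peak survival depends on the complete preparation, and Technovit 9100 can reverse what you see in ethanol alone. Collagen orders may disappear entirely, whereas the two muscle reflections remain, with spacings about 30% smaller. Your threshold could report almost no seam in a slice full of collagen.

Build the map from the muscle signal instead. Add up equatorial sectors from obvious muscle and look near 0.25 and 0.43 nm⁻¹, about 1.4 times the native positions. These values rest on very few specimens, so let your own sums set the centres, and measure fresh cheek if you can. Verify that the centres differ by a factor near √3 and that the scattering runs across the fibres. Fit every pixel with a background and two Gaussians, leaving room for broad peaks, and map their areas. Check regions without muscle signal against microscopy before calling them seam.

Use a collagen window only if meridional sums from known seams show peaks at q = 2πn/D for D near 64–67 nm. In that case, choose orders five and six.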